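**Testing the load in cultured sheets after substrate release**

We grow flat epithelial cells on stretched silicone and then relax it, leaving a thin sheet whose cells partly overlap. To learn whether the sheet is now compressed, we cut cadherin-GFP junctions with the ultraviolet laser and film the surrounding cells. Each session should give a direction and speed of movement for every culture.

1. Use cells that also express histone-RFP. Nuclei can lie unseen beneath junctions, and hitting one may produce outward movement that falsely suggests tension.
2. Measure the damage radius in pilot cuts, because this sets your clearance.
3. Take a stack immediately before firing, and reject sites with any nucleus within that clearance. Overlap means that a neighbour's nucleus may be in the way.
4. Image the nuclei again and score damage blind to movement. Report hits separately, since pooling them could understate compression.
5. Measure displacement by particle image velocimetry, starting with frames one second before and five seconds after cutting. Include uncut and stretched sheets to check drift and confirm that recoil is detectable.
6. If any cuts open outward, fire deliberately over and away from nuclei, and tabulate direction against hits. The association comes only from fly amnioserosa, so it needs checking here. Consider tension only where nuclei were spared.
7. Look for bulging in live cross sections before claiming compression, because leakage or wound contraction can also draw cells inward.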